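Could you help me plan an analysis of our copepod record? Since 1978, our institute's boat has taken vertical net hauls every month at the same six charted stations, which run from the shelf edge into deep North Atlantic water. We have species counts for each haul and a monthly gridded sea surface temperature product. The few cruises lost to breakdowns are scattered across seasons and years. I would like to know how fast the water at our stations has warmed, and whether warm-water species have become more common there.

An ordinary trend analysis will serve you well. Long plankton records can mislead when they come from shifting shipping routes, because a gradual move into colder water can cancel or reverse decades of warming. Your boat returns to the same six stations, so sampling position cannot produce a trend, and your question concerns those stations. You can proceed directly.

1. Extract the monthly temperature from the grid cell containing each station, and match it to the hauls. If two stations share a cell, count that temperature series only once when estimating warming.

2. Fit temperature = station effect + month effect + b × year + error. The station term absorbs permanent differences between sites, and the month term absorbs the seasonal cycle. Multiply b by ten to get degrees per decade. The missed cruises can simply remain as gaps.

3. Classify the species by temperature preference before looking at their trends, and calculate the warm-water share of each haul.

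4. Model that share with the same station, month and year terms. A beta-binomial model of the counts is suitable, since plankton are patchy and vary more than a simple binomial model allows.

5. Inspect the residuals for curvature and serial correlation. Neighboring stations and successive months share conditions, so obtain intervals by resampling blocks of consecutive years, keeping all six stations together. If the change is clearly uneven over time, show a smooth curve alongside the linear rate.

6. Report both slopes with their intervals, as trends at your stations since 1978.

If temperature and the warm-water share have both risen, you can say that the community changed as these waters warmed. As with any observational series, that association alone does not prove cause, but you can take the temperature slope at face value as the local rate of change.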